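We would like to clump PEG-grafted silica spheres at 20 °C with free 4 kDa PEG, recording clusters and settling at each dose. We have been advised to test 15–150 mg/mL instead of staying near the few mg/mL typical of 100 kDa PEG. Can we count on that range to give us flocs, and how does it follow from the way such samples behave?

It is a sound starting range, though not guaranteed for silica. A sample clusters only when its dose exceeds onset, so a series must straddle that point. On PEG-grafted polystyrene, short PEG appears to need perhaps 40–50 times the long-chain mass. Taking 3 mg/mL for long chains gives 120–150 mg/mL. Your factor may differ, so run 15, 40, 80 and 150 mg/mL beside polymer-free and 100 kDa controls, scoring microscopy and sediment. Refine around the lowest dose that clusters. If only long chains work, first try up to about 300 mg/mL.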